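Dear student,

To learn how much apolipoprotein F rides on low-density lipoprotein, people separate plasma by size and assay the lipoprotein fractions. During months in the freezer, however, the protein gradually lets go. Old specimens then give low values, and real differences between groups can vanish.

Beads coated with antigens for antibody testing have a shelf-life problem too. Their signals can wander up or down over refrigerated weeks, probably as the proteins degrade, so an unchanged serum seems to have changed. Both methods can mistake time in storage for biology, which brings me to your plan.

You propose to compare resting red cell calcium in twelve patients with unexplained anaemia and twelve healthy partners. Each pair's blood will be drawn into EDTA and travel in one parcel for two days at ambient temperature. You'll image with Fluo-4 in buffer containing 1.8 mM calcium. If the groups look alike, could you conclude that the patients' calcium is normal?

Your parcel is a period of storage as well. Warm cells spend their fuel, and can then take up excess calcium in the assay, probably through weakened pumping and leakier membranes. EDTA doesn't prevent this. Controls could rise towards the patients, erasing a difference as in the old plasma. And like different beads, the groups needn't drift equally, so a shared parcel can't make a negative result safe.

Keep the partners, but use full citrate-phosphate-dextrose-adenine (CPDA) tubes, refrigerated promptly and shipped at 4°C without freezing. Measure hemolysis, since the most abnormal cells may burst. Other labs' results are mixed, and diseased cells may decline faster, so test both groups fresh and daily for three days. If the readings won't hold, bring the patients to the microscope.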